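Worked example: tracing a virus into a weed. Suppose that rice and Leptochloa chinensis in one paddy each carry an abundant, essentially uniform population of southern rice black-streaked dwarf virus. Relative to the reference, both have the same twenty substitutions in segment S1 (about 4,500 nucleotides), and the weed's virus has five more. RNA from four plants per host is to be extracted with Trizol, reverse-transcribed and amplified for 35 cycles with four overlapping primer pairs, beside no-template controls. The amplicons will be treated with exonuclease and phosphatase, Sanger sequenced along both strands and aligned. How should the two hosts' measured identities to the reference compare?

If you ended up with the wrong identities despite clean no-template controls, I would first look at changes introduced during copying, since a blank cannot reveal them. Reverse transcriptase and polymerase both make errors, and after 35 cycles many individual molecules may carry one. However, you are sequencing the amplicon pool directly, so each peak reports the majority base. An error would need to reach roughly a fifth of the molecules to give a clear secondary peak, and more than half to replace the true call. With abundant virus, you start from many templates, and errors scattered among their descendants stay far below those levels. Producing the same five false substitutions in four separate plants is implausible.

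The blanks could also miss a trace of rice RNA carried into a weed extract. That would matter if the weed held little or no virus, but here its own abundant template would swamp the contaminant. Carryover also could not create five substitutions that the rice virus lacks.

Finally, sequence under a primer reflects the primer itself, so a substitution there could be hidden. Your overlapping amplicons should recover the internal primer sites, leaving only short terminal stretches unread. Trim the primers and compare the same span in both hosts, and any effect should be very small.

You should find the rice virus about 99.56% identical to the reference (20 differences in 4,500) and the weed virus about 99.44% identical (25 differences). The weed's value will be lower by about 0.11 percentage points. Although small, that gap is readily measurable, because it should appear as five clean base differences on both strands, alongside the twenty shared ones. It supports closely related viruses in the two hosts, without by itself establishing the direction of transmission.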